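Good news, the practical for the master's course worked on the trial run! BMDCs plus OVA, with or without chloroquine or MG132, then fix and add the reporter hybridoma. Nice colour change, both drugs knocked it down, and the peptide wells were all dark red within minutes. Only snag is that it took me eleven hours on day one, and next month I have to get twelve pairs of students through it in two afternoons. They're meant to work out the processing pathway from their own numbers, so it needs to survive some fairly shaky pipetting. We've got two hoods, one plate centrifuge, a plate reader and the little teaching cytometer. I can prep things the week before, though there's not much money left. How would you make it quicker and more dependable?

I'd prepare the treated, fixed DCs yourself beforehand and have the students do the coculture and readout. That removes the long incubations and the washes, where shaky pipetting loses cells and twelve pairs queue for one centrifuge.

Pulse and fix in bulk using your trial conditions, quench with glycine, wash thoroughly and count after the last wash so every condition has the same density. Keep them sterile at 4°C in PBS with 1% BSA. Storage is the main unknown, so test a batch now after a week in the fridge. If the signal fades, prepare them the day before.

On afternoon one, give each pair coded tubes for no antigen, OVA and OVA with each drug, plus peptide with and without each drug. They add 100 µl of DCs and 100 µl of hybridoma in triplicate, at your trial's cell numbers. That's 21 wells with no small volumes, and six 20-minute slots per hood gets everyone through in two hours. Have them resuspend before each addition, since settling will cause much of the scatter. Keep the hybridoma in log phase, with a backup flask.

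The one thing I'd retitrate is the peptide. Dark red within minutes suggests saturation, which could hide drug damage to the DCs. Run tenfold dilutions alongside your storage test and pick one that roughly matches the OVA signal.

Peptide wells can also miss a fall in surface MHC I, which chloroquine can cause in human DCs and might in yours. During your prep, stain some cells from each treatment for H-2Kb before fixing, with borrowed antibody if possible, and run them on the teaching cytometer. Give students the background-subtracted fluorescence as a drug-to-vehicle ratio. If it falls, they can call the response drug-sensitive, but can't separate impaired processing from having less MHC I.

On afternoon two, use a single addition of lysis buffer with substrate. Check in your rehearsal whether adding it straight to the wells works, ideally in phenol red-free medium. Otherwise, put two pairs on each plate to cut the spins. Read at two or three times so everyone gets an unsaturated result, then have them subtract background, compare each drug's effect on OVA and peptide, and pool the class data.

Run one spare plate yourself, so a pair whose wells fail still has something to develop and interpret.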